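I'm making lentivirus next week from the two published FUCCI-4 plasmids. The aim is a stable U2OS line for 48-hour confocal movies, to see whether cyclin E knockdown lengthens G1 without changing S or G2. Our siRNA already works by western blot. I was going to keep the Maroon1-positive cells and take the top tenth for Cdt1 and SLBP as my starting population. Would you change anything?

I would change two things. Before packaging, remove H1-Maroon1 from the SLBP plasmid by EcoRI digestion and religation, checking the map first and the junction afterward. Expressed stably, it can slow U2OS cells, and the remaining three colors cover G1, S and G2. That warning rests on little evidence, so measure growth alongside untransduced cells. Then discard your top tenth as a G1 gate, and choose Geminin-low cells with middling SLBP and modest Cdt1. The brightest cells are frequently quiescent or senescent, and would look delayed even without knockdown.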